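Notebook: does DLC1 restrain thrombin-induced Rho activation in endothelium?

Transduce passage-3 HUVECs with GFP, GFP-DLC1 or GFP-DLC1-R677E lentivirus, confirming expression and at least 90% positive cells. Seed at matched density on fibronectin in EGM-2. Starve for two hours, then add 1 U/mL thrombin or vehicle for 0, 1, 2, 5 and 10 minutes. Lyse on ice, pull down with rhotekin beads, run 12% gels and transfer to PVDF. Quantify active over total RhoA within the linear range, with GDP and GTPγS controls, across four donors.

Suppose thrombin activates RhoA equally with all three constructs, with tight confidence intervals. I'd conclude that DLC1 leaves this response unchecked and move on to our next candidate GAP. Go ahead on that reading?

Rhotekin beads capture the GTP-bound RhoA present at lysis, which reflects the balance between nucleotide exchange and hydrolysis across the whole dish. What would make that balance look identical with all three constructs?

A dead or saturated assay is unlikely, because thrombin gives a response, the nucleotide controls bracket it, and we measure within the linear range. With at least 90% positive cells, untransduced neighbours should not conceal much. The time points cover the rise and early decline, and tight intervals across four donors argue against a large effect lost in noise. So the total is probably unchanged, but must a working GAP change the total? DLC1 concentrates at adhesions on the basal surface, whereas our lysate mixes RhoA from the entire cell. If thrombin activates plenty of RhoA beyond DLC1's reach, the basal response could be shut off with little effect on the blot. None of our controls distinguishes that from no restraint at all, so moving on risks a false negative.

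We should keep DLC1 and measure the basal pool directly. We can express a relocation sensor for active Rho, such as dT-2xrGBD, with each of the three constructs and image by TIRF before and for about 12 minutes after thrombin, normalising each cell to its baseline. A flat wild-type trace, while GFP and R677E both rise, would reveal local inhibition that the pull-down averages away.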